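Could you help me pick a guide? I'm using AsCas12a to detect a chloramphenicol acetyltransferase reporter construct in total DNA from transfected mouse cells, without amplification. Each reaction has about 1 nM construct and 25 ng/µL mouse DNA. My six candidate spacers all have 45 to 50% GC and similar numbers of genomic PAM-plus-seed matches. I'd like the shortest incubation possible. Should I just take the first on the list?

Rank them by the eight spacer bases nearest the PAM, as written in the guide RNA. Put seeds with five or more A or G bases first, and among those favor low GC. Demote pyrimidine-rich seeds, above all uracil-rich ones, which background DNA usually hinders most.

Your matching counts don't make the guides equivalent. Equally frequent decoy sites can still cause severalfold different slowdowns, and whole-spacer GC hides the seed's composition. The ranking has exceptions, so run the leaders in your mouse DNA and keep whichever reaches half-plateau soonest.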